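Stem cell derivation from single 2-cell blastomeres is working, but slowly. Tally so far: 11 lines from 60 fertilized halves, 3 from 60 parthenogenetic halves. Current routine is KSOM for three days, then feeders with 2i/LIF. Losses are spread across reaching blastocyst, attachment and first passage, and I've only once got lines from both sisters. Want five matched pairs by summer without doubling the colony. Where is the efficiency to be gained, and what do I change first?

Change the embryo culture first, by adding 2i (1 µM PD0325901, 3 µM CHIR99021) from about compaction. Halves are often short of epiblast, and this favours it over primitive endoderm. Also try a single-step human IVF medium, such as SAGE 1-Step, beside your KSOM. It can give fertilized halves more epiblast, and parthenote halves can fail in KSOM even when fertilized ones grow. Check that this translates into more lines.

1. Plate by stage, giving slow halves another day, and use 5% oxygen if available.
2. Put each on fresh feeders in its own well, undisturbed for 48 hours. If attachment stays poor, try medium with 15% knockout serum replacement plus 2i/LIF.
3. Dissociate outgrowths after five to seven days with Accutase, replating everything into one small well.

Get your pairs from fertilized embryos if the project allows. At your present 18% per half, five pairs would take roughly 150 embryos, but at 40% you'd need about 30, assuming sisters succeed independently. Parthenotes, at 5%, are unlikely to deliver by summer unless the new medium helps greatly.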